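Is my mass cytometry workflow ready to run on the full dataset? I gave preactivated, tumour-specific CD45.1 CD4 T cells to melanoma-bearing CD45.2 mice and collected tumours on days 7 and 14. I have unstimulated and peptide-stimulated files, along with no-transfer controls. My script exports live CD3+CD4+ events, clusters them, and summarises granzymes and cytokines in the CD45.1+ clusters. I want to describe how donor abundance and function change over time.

A large share of activated donor CD4 T cells can be CD4-negative after a week in tumour-bearing tissue, whether you detect them with metals or fluorophores. These cells tend to contain more granzyme and kill better, while co-producing IFN-γ and TNF-α less often. Your export would discard them before clustering, making the response look smaller, less cytotoxic and more polyfunctional than it is.

Go back to the complete files and export all live, intact CD45.1+ singlets, taking the threshold from your no-transfer controls. Calculate abundance and overall function from that export. Only then separate it by CD4 and summarise both parts. Relaxing your present cutoff to admit dim events would still miss the negative ones.

Take subset proportions from the unstimulated files, as stimulation can reduce CD4 staining. Use your other channels to confirm TCRβ and rule out CD8, B, NK, myeloid and erythroid contaminants.

Support for this effect is limited to one transgenic specificity in mice, so establish its size separately on both of your collection days.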